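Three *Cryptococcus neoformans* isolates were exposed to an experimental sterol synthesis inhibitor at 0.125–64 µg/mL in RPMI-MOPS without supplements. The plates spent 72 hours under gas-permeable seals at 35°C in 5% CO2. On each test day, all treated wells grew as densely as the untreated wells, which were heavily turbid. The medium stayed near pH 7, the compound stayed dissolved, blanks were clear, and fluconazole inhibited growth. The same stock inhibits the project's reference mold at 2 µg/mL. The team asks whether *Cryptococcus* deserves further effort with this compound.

A turbid well shows that cells grew at that drug concentration under the conditions supplied. Reasoning from there to a project decision requires those conditions to be relevant to the host.

For membrane-directed compounds against *C. neoformans*, that link can fail when plates are incubated in air. Air holds less than a hundredth of the CO2 found in tissue, and the yeast can be less susceptible there. These plates, however, grew in 5% CO2. Any sensitizing effect of the gas is already included in the result, so the ordinary reading applies.

1. Establish that growth could be judged. The untreated wells were heavily turbid and the blanks were clear, so inhibition would have been visible.
2. Establish that the cells were properly exposed. The compound remained in solution, the pH held, and no serum or Tween 80 supplied outside lipids. Activity against the mold shows that the stock works.
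3. Establish that the assay could detect an active drug. Fluconazole inhibited growth, so it could.
4. Find the minimum inhibitory concentration (MIC), which is the lowest concentration with no visible growth. No well qualifies, so record greater than 64 µg/mL for each isolate. Keep the inequality, because the endpoint was never reached.
5. Divide by the reference MIC. Since 64 / 2 = 32, the cryptococcal MIC is more than 32 times higher. Dilution assays ordinarily vary by about one twofold step, which cannot account for that gap, and the result held on repetition.
6. Report the MICs together with the medium, temperature, duration and atmosphere, labeling them as research measurements.

The team should deprioritize *Cryptococcus* for this compound on the data in hand. That conclusion covers the isolates and concentrations tested, and other sterol inhibitors would need their own measurements.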